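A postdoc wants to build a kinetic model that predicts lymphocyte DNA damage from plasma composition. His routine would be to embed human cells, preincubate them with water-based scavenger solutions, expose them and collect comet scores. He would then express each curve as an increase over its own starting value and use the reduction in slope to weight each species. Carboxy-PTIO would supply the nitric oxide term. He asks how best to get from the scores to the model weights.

The step to change is zeroing each curve. Despite protecting plasmid, carboxy-PTIO delivered from a 1 mM stock in distilled water for 30 minutes at 37 °C gives embedded human lymphocytes about 60% damage before exposure and about the same afterward. Zeroed, that curve looks like complete protection, and the model would assign nitric oxide all the damage. Comparing only exposed scores could assign it none.

Reports conflict between laboratories, with the compound harmless or protective in certain other cells and assays, so he should qualify each scavenger himself. That takes unexposed buffer, vehicle and scavenger samples plus a positive control, all matched for cells, dose, embedding and incubation, and compared raw. A vehicle above buffer needs fixing. For a scavenger above vehicle, he can first try reducing concentration or time, then see whether the unexposed score falls and plasmid is still protected.

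He should fit weights only from scavengers with clean unexposed controls. Where that control is high or lacking, he should mark the species' contribution as undetermined and give it no fitted value.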